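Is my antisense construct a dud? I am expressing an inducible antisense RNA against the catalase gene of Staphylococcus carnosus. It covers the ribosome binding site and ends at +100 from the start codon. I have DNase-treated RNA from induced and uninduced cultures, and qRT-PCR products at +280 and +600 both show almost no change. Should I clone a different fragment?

Best answer: Antisense can deplete RNA at its binding site while the rest of the message survives. Both your products lie downstream, so their agreement cannot show that silencing failed.

Before recloning, order a pair that straddles the end of the targeted region, with the forward primer around +10 to +30 and the reverse around +160 to +200. This product requires RNA that is continuous across most of the paired site. Keep the reverse primer wholly outside, because two internal primers would also amplify the antisense and its plasmid.

Use random-primed cDNA and calculate the fraction remaining as 2^(−ΔΔCt), where ΔΔCt is target-minus-reference Ct in induced cells minus that in uninduced cells. Report each amplicon separately. Confirm that pure plasmid gives no meaningful product and that inducer leaves the signal unchanged in empty-vector cells.

Evidence for this position effect is thin and labs differ, so check it by running old and new pairs together. If only the new one drops, the loss is local. If none drops despite antisense expression, assay catalase activity, since translation could still be blocked.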